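A physiologist trained on mouse retina would assume that a square piece is as good as a round one. In chick retina, however, corners tend to launch a wave of depolarisation that suppresses light responses, probably through slight injury.

Human pancreatic slices also register their preparation. On the day of cutting they release less insulin in response to glucose than after a day's rest, probably because of passing stress. In both tissues, a reaction to handling resembles an intrinsic property.

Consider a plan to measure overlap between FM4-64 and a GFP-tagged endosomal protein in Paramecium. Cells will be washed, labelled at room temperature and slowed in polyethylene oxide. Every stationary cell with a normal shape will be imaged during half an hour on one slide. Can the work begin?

Mounting here corresponds to cutting, although it persists, so resting is no cure. Any compartments it induces could depress the dye's overlap if they lack GFP, making the protein seem less endosomal, or raise it if they fluoresce green.

Immobilized Tetrahymena can develop apparent multivesicular phagosomes that accumulate FM4-64, possibly from stress, increasingly with time and especially in this polymer. For Paramecium that is only a suspicion. First compare fresh and aged mounts at equal times after labelling. If large, vesicle-filled bodies increase with mount age, replace slides sooner, screen the dye channel with GFP hidden, and capture and quantify only cells with few or none.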